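The calcium dye Fura-2 is excited at 340 and 380 nanometres, and one signal is divided by the other. Fading ought to cancel, but the two can dim at different speeds, so the ratio drifts while calcium stays level. Any internal standard can mislead in this way if the experiment alters it in a manner that the calculation ignores.

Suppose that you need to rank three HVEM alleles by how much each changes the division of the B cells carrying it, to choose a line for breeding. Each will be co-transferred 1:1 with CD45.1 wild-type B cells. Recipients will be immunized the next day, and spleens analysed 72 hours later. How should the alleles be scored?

The tempting internal standard shares a limited resource with the cells being scored, so it may drift too. The CD45.1 cells occupy the place of the 380 signal. HVEM-null competitors reduce wild-type division, and other alleles may do so to different degrees. Ranking by within-mouse gaps could therefore favour whichever allele most suppresses its neighbours.

Dye drift can be estimated before stimulation. Competition develops during the response, so the wild-type partners' departure from baseline must be measured using other mice.

1. Run a wild-type littermate:CD45.1 mix alongside the three test mixes, with about equal numbers of recipients.
2. Match the reference preparation, ratio, cell dose and immunization.
3. Record the highly divided fraction of each population separately.
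4. Score each allele as mutant minus littermate, with a confidence interval, using mice as replicates and experiments as blocks.
5. Report beside it the shift in its CD45.1 partners from those in the control mix. Do not rank by the control-corrected gap, which still contains that shift.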